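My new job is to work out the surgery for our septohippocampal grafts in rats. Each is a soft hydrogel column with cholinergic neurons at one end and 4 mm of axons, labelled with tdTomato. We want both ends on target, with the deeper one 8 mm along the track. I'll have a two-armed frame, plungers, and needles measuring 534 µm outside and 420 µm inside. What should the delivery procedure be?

If I follow the graft through the operation, it spends the whole descent in a pipe whose leading end is open. Pipes pushed into soft matter tend to collect a core, and the core takes its space from whatever is most easily squashed.

That would be my axons, caught between incoming brain and the plunger. I could hit the coordinates exactly, deliver a tract too short to reach, and waste months correcting my aim. Retracting over a fixed plunger protects only the release.

Since brain can get into even this bore, I need a cover that breaks away at depth. I'll seal 559 µm bore polyurethane tubing with a bag sealer, cut the seal back to 0.5 mm and give it three lengthwise slits, leaving enough tubing to grip above the skull. After tuning the seals in gel, I'll load, add a sterile cover, open the dura and lower the assembly. Once the needle is rigidly fixed, I'll draw the cover up with forceps until it tears, then back both out while the second arm holds the plunger.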